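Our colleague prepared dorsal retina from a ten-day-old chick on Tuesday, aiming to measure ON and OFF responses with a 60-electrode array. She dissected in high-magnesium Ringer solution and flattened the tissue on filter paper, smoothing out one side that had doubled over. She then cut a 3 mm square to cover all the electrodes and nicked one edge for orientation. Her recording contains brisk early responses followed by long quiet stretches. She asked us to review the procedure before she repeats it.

Cut the next piece with a rounded outline, entirely from tissue that has never folded, even if some electrodes stay uncovered. Sketch its orientation instead of nicking it. Corners in chick retina tend to launch spreading depression despite raised magnesium, and this depolarising wave can silence the whole piece. The side that doubled over may also remain injured after smoothing. A wave could explain the quiet stretches, although the spikes alone do not prove it. Next time, watch for an advancing milky front and inspect its starting point for a corner, fold or grip mark.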